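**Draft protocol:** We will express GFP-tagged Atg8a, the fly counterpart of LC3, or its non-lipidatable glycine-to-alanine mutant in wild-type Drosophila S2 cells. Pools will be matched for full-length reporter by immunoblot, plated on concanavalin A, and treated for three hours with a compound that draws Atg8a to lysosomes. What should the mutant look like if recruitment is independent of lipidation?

**Comments:** An unstable mutant would be most readers' first concern, but your immunoblot matching deals with it.

I would look instead at the untagged protein headed for the same membrane. Occupants of a finite surface gain space at one another's expense, so one that binds well alone may scarcely appear in company. Proteins anchored together on yeast fat droplets can each become less abundant, probably for this reason.

Your cells make their own lipidated Atg8a, which might fill the lysosomal sites first. The mutant could therefore be punctate or diffuse even if lipidation is unnecessary, and you would misread the second outcome as dependence.

In human HeLa cells, the equivalent mutant, GFP–LC3–G120A, can stay diffuse in the wild type yet form puncta under the same stimulus in ATG5 knockouts. Competition is one possible explanation. To settle whether fly cells behave similarly:

1. Obtain an Atg5 knockout of your line, and confirm by immunoblot that lipidated Atg8a is absent.
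2. Express each reporter separately in knockout and parental cells.
3. Give all four combinations vehicle, compound or starvation. Only the normal reporter in parental cells should respond to starvation.
4. Subtract each combination's vehicle count, and verify that puncta lie on lysosomes.
5. Call lipidation dispensable if the compound recruits both reporters in knockouts.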